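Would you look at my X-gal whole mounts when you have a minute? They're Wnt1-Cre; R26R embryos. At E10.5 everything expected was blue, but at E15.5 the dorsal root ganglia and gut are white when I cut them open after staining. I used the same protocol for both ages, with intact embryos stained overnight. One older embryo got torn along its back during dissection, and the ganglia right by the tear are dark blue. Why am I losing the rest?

This is almost certainly poor penetration, and your torn embryo is the giveaway: the ganglia have active enzyme and turn blue wherever the stain can reach them. Intact embryos stain well until about E12.5, but by E15.5 the skin and body wall keep the reagents out. Staining longer won't help much.

For the next litter, I'd open them up first:

- Dissect in cold PBS. Take out the gut and stain it separately. For the ganglia, remove the head, viscera and back skin, then split the trunk along the midline or open the vertebral canal.

- Fix the pieces for 30 to 60 minutes on ice in 0.2% glutaraldehyde with 2 mM MgCl2 and 5 mM EGTA. Avoid long paraformaldehyde fixation, which kills the enzyme.

- Wash three times for 20 to 30 minutes in buffer containing 2 mM MgCl2, 0.02% NP-40 and 0.01% sodium deoxycholate to permeabilise the tissue.

- Stain in the same buffer with 1 mg/ml X-gal and 5 mM each of potassium ferricyanide and ferrocyanide. Rock in the dark at 30 to 37 °C, checking after a few hours and continuing overnight if needed, then postfix.

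Include a Cre-negative littermate, because gut can have endogenous β-galactosidase activity at this age. Keeping the stain at pH 7.5 to 8 suppresses most of it. Real enteric labelling forms a fine network in the gut wall, whereas background tends to sit in the epithelium and lumen.

If you need the anatomy undisturbed, or deep regions still stay pale, fix lightly, sink in 30% sucrose and stain 12 to 20 µm cryosections. That removes the penetration problem and is the best way to establish that a structure really is negative.

If the embryos you've already cut open haven't been postfixed, put them back in fresh stain tonight. The exposed ganglia and gut may well still turn blue.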